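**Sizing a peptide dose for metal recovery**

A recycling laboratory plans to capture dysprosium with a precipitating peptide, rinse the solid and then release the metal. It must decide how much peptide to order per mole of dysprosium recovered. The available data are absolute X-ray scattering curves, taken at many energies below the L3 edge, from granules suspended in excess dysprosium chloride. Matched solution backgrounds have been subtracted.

The dose depends on bound metal. Granules may also accumulate salt, which survives background subtraction but can rinse away. A homogeneous-sphere fit counts it as capacity, potentially making the order tenfold too small.

Fit the nonresonant, cross and resonant terms together using spheres of peptide·Dyₓ, separate DyCl₃ and water. Give each solute its own plausible density and volume fraction. Their number densities, n₁ and n₂, make total metal xn₁ + n₂. Allow at least 1/x moles of peptide per mole of dysprosium.

Because scattering cannot uniquely apportion the metal, confirm x before ordering by ICP-OES and ultraviolet absorbance of washed, redispersed solid.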